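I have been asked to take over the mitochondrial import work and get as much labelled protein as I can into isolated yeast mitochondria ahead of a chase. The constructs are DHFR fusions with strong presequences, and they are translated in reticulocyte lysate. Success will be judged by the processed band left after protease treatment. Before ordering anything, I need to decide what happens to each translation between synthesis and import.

I should keep each precursor in its own lysate and add it, undiluted, directly to warm, energised mitochondria. My instinct was to precipitate it and unfold the DHFR in urea, but with strong presequences that can mean less import, probably because the cytosolic targeting factors get stripped away. Few constructs have been examined, so I will try one translation both ways at my actual pulse length, with controls lacking membrane potential. I will use urea only for a substrate whose protected mature band really gets stronger with it.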